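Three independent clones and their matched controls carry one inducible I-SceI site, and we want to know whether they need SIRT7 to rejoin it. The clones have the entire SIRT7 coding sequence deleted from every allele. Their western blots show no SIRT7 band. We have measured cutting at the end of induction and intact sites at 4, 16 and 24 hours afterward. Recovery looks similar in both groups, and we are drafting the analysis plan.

Compare the fraction of cut sites rejoined at each time, treating clones as the biological replicates, and report the difference from controls with its confidence interval. Unchanged repair can mislead after a knockdown, when leftover protein may still gather at the break despite a faint western band. These clones have no SIRT7 coding sequence, so there is no leftover pool, and measuring its occupancy is unnecessary. If cutting is comparable and the interval excludes a meaningful defect, conclude that these cells can rejoin this site normally without SIRT7.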